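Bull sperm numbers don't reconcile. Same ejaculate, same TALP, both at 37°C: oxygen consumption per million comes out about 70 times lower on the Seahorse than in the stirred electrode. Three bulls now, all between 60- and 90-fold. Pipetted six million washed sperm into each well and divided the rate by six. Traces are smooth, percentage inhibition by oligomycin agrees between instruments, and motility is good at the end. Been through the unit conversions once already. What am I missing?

You're most likely dividing by sperm the Seahorse never measured. Its probe encloses only about 2.3 µL in a 96-well plate. If the sperm are suspended throughout 180 µL, that chamber holds about one eightieth of them, or 77,000 cells, which fits your 60- to 90-fold gap. The stirred electrode measures every cell. Percentage inhibition still agrees because the error cancels in a ratio.

To check, focus up through a well and look for swimmers throughout the medium. Then load the same six million in 150 and 225 µL. Suspended cells should read about 1.5 times higher in the smaller volume, whereas attached cells should read alike.

For your existing runs, estimate the measured cell number as concentration times chamber volume, using your actual fill volume and your model's chamber size. Treat the result as approximate, because sperm settle and gather at surfaces. Your percentage responses remain useful, though each injection also dilutes a suspension, so compare against vehicle wells.

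You can keep running them in suspension, since sperm needn't be attached if enough are in the chamber. Next time, mix and count each well after the run to get the concentration, allowing for injected volume. Check that raw oxygen rebounds between readings, and mix longer or load fewer if not. For absolute rates, I'd report the electrode values until you've confirmed that the corrected ones agree for your bulls.

If they don't, coat with concanavalin A, try 0.25 to 1 million per well, and spin them down in BSA-free TALP at about 300 g for two minutes. Confirm that they stay attached and that OCR scales with cell number.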